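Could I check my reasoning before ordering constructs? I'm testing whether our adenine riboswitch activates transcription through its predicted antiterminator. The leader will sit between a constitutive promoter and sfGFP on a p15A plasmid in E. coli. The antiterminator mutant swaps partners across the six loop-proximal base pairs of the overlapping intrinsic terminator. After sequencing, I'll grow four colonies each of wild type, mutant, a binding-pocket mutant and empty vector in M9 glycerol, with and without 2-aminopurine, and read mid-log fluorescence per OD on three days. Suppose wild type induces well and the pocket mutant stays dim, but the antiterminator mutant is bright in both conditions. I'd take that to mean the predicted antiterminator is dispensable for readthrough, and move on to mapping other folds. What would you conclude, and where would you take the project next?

It helps to work out what each explanation predicts. If the antiterminator is required and your swap disrupts only that fold, the terminator should win and the mutant should be dim in both conditions. If the antiterminator is dispensable and the swap is otherwise harmless, the mutant should resemble wild type, staying dim until induced. Brightness without ligand fits neither prediction, and suggests that the off state has been lost.

Your interpretation assumes that the mutant terminator works as well as the original. Swapping partners preserves complementarity, but it changes base stacking and the pair closing the loop. The loop-proximal pairs are also where the hairpin starts to form, which must happen during the brief time polymerase spends at the U-tract. The new sequence could fold more slowly or pair with something upstream, so even a hairpin with similar predicted stability might terminate poorly. A failed terminator would give readthrough whether or not the native switch needs its antiterminator.

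The pocket mutant cannot settle this, because it retains the original terminator. Its staying dim does argue against a general effect of 2-aminopurine on fluorescence or growth, while the empty vector accounts for background. Altered transcript stability or translation could raise the mutant's signal, but either alone should leave some induction. A newly created promoter is possible, although less likely than damage to the very hairpin you edited.

I would read that outcome as a probable termination defect that leaves the antiterminator's role unresolved, and would hold off mapping other folds. Make one addition to the order: a matched set of reporters lacking the aptamer and upstream antiterminator arm, carrying the original terminator, the swapped terminator or no terminator. If the swapped version leaks, it cannot test your hypothesis. If both terminate equally, misfolding within the full mutant leader becomes worth pursuing. I am confident that brightness alone would not establish dispensability, and moderately confident that weakened termination would be the explanation.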